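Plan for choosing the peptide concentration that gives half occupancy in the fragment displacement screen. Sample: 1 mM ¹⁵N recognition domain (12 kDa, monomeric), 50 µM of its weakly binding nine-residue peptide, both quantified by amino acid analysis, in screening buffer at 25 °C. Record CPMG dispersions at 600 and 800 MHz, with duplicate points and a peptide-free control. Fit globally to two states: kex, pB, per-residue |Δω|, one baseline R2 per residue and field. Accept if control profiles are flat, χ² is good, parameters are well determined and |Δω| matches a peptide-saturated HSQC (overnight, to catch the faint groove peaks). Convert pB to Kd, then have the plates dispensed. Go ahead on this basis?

An overnight HSQC is a surprisingly long experiment for a monomeric 12 kDa domain, which should give a good spectrum in minutes at ordinary NMR concentrations. If the groove peaks in particular are faint at saturation, something is broadening them in the complex. Incomplete saturation could contribute, but so could the bound peptide moving among several poses.

That bears on using one baseline R2. The simplification suits exchange between two well-defined states that tumble similarly and have similar intrinsic linewidths. Nine extra residues barely change tumbling, so mass is no concern. Motion within the complex, however, could make the bound state relax much faster at exactly the residues supplying the dispersions. The model has nowhere to put that except in the baseline and exchange parameters, so pB may be biased.

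Would the acceptance criteria notice? Flat peptide-free profiles argue against exchange in the free protein but say nothing about the complex. Two fields and duplicates improve precision, yet a wrong model can still give a good χ² and tight errors. Even |Δω| could match, since the average bound shifts can be about right while the population is wrong.

Then I have to consider how that error propagates. With 1 mM protein and 50 µM peptide, pB cannot exceed 5%. At 4.5%, free peptide is 5 µM and Kd is about 106 µM. At 4.0%, free peptide is 10 µM and Kd is 240 µM. An error of about a tenth in pB thus more than doubles the answer. Millimolar binding would be more forgiving, but I don't know that it is that weak. Amino acid analysis secures the totals without repairing this subtraction.

I would hold the plates and obtain Kd from an HSQC titration, using about 50 to 100 µM protein in screening buffer at 25 °C. Follow peaks that stay visible through to saturation and fit with ligand depletion, using lineshapes if exchange isn't fast. Then dispense total peptide at that Kd plus half the screen's protein concentration.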